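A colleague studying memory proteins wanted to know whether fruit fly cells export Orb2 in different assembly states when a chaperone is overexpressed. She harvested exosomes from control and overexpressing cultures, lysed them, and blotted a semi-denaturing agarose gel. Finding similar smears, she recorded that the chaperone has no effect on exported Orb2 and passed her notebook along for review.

Her conclusion covers only SDS-resistant polymers. Small oligomers could have changed substantially, yet fallen apart or run unresolved. She should expose intact, Orb2-matched vesicles in PBS to glutaraldehyde (0.005%, 37°C, 15 minutes), quench with Tris ahead of any detergent, and compare band patterns on an SDS-PAGE immunoblot.

Cells containing only soluble Orb2 should supply two controls. Their lysate lets her adjust the dose for this protein, since it should show no multimers. Their exosomes reveal any smear that arises without aggregation, perhaps from crowding, which the lysate alone would miss.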